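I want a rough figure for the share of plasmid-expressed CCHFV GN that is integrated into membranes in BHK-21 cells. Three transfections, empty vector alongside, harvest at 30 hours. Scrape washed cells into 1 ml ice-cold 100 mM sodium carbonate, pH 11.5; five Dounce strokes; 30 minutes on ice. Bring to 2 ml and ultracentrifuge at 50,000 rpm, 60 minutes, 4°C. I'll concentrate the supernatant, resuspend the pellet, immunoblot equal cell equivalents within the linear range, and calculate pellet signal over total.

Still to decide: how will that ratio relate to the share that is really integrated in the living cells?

Consider what a GN molecule goes through. Until harvest, an integrated copy sits in the ER or Golgi with a hydrophobic segment spanning the bilayer. Scraping into cold carbonate abruptly stops trafficking and insertion and suppresses most proteolysis. Over the next half hour, the compartments open into sheets, and lumenal and peripheral proteins are released. GN's exposed domains may unfold, but its anchor stays in the lipid and travels with it to the pellet. A copy that was never inserted has no realistic opportunity to insert during this treatment.

One concern is that carbonate can extract some true membrane proteins, making the ratio too low. This mainly affects marginally hydrophobic anchors, particularly in mitochondrial proteins. GN has a conventional hydrophobic anchor, so extraction large enough to spoil a rough figure is unlikely.

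The opposite concern is that unintegrated GN could pellet in aggregates or remain trapped in incompletely opened material, especially as you have no clearing spin. That requires both a sizeable unintegrated pool and its survival through 30 minutes at pH 11.5. Assuming your construct retains its signal sequence and anchor, insertion should be efficient, and even misfolded GN retained in the ER is generally still integrated. Carbonate with Douncing also opens cells effectively. Released DNA may make the pellet sticky, so dissolve it completely in SDS buffer.

Lastly, released GN could be lost while you concentrate the supernatant, inflating the ratio. The effect is modest when most is integrated: losing a fifth of the soluble material turns a true 80% into about 83%.

I would expect pellet over total to approximate the share integrated in the living cells at 30 hours, probably a large majority, with no correction needed for your purpose. Report it as the carbonate-resistant fraction, and count the same GN species in both lanes.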